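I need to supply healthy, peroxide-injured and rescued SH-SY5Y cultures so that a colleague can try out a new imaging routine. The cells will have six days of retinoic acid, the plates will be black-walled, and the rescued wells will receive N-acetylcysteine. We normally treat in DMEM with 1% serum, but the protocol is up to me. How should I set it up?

Defaulting to one familiar medium makes me pause, since an agent tested outside its working range can look useless. With these cells, low-serum DMEM can conceal protection that emerges, even without pretreatment, after a day in Neurobasal-A with antioxidant-free B27. In a screen, successful N-acetylcysteine wells wouldn't exclude that, because it protects in both.

To lose my rescued group this way, though, I would need a compound whose protection DMEM hides. My only compound is the one already known to work there.

I'll use DMEM with 1% serum as usual. I'll titrate peroxide around 500 µM to get clear injury, add 1 mM N-acetylcysteine at the same time to the rescue wells, and hand over all three groups at 24 hours.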